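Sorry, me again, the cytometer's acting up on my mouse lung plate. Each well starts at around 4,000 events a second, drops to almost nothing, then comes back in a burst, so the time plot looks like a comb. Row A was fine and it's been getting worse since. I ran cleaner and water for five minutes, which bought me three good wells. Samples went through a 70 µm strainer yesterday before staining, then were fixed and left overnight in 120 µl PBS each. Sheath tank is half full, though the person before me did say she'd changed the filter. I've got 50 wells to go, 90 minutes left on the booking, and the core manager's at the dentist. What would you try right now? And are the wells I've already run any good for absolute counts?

It sounds like recurring partial clogs from overnight clumping, given that cleaning briefly helped. I'd spend 15 minutes on this:

- Run cleaner for five minutes, then water for five. Vent the new sheath filter and prime twice, as trapped air is the other suspect.
- Meanwhile, top wells up to 200 µl with PBS containing 2 mM EDTA, pipette well and refilter through 35 to 40 µm mesh. Record the dilution.
- Run beads. Continued pulsing means fluidics, so try tube mode or another cytometer.
- If steady, resume with mixing and rinses. Leftover fixed samples can wait overnight, dark at 4 °C.

Row A and the three good wells are probably usable. Volume-based counts from comb wells aren't, but if you added counting beads, cell-to-bead ratios from stable stretches may be salvageable.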